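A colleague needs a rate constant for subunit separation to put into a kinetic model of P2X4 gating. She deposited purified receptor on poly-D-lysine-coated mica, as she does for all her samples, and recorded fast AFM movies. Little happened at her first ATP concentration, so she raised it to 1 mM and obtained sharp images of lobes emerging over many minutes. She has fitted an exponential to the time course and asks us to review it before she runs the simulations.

This rate should stay out of the model for now, because it may describe the attachment more than the receptor. P2X4 can rearrange within seconds when loosely adsorbed, so the fit could be a hundredfold too slow or worse. Polylysine may restrain the subunits or sequester ATP, although the mechanism is unproven.

She should repeat the measurement on uncoated mica, treated for 30 minutes with 1 M KCl and 10 mM Tris-HCl, pH 8.0. After rinsing into calcium-free imaging buffer, she can adsorb the receptor for about 30 minutes, rinse gently and add 200 µM caged ATP in the dark. She should calibrate the photolysis yield, record a baseline and uncage while scanning at two frames per second. The particles will wander, so she must locate them in every frame, then align and average about ten per time point before refitting.

A UV-only run and ATP washout will test whether the change depends on ligand. Matching pH and ATP delivery on both surfaces will show whether the coating caused the delay. Even then, the model should not equate lobe separation with pore dilation.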